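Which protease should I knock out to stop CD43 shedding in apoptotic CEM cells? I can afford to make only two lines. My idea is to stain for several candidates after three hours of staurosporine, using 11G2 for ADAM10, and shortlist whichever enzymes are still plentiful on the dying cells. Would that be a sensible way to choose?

Most people would rank by brightness, and that would discard the responsible enzyme. Under your conditions, apoptotic cells turn almost uniformly 11G2-negative while ADAM10-dependent CD43 shedding goes up. Calling the protein absent would take evidence independent of that epitope, such as an ADAM10 blot of surface-biotinylated material from sorted, intact cells. Choose your targets by activity instead. Measure CD43 release with and without the ADAM10 inhibitor GI254023X, take the difference as the contribution a knockout should remove, and make ADAM10 one of your two lines.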